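**Handbook: assigning a rescue to a gene**

It is easy to misread the vortices in a shallow well as surfactant-driven when acid and base feeds are switching a surfactant on and off. The feeds stir up the same pattern without any surfactant forming, possibly through density differences. Only the clustering of floating droplets needs the surfactant.

Likewise, protein loss after prime editing installs a stop codon tends to overstate editing. Directing the editor's nicking enzyme to the reporter can lower protein without writing anything, by an unknown mechanism, and a non-targeting guide misses this.

In both cases, the procedure contributes to the result attributed to its product.

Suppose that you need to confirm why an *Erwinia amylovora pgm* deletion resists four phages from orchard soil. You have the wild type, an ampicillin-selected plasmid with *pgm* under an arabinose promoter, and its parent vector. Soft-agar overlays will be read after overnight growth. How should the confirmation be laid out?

Induction is also a procedure with a product. Arabinose stands where the feeds and the nicking enzyme stood, and Pgm where the surfactant and the edit stood. Omitting arabinose removes both at once, which can make a failed complementation look successful.

Arabinose alone reverses this mutant's resistance to some phages. Nobody knows how: there is no obvious bypass, and measured exopolysaccharide stays low. Keep the sugar and remove the gene.

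1. Prepare wild-type, empty-vector mutant and complemented lawns, each with and without 0.2% arabinose.
2. Spot dilutions of all four phages, since they may respond differently.
3. Divide each titer by the wild-type titer on the same medium.
4. Examine the empty-vector mutant on arabinose first, and attribute only additional sensitivity to *pgm*.
5. Where both mutant strains become equally sensitive, repeat using the native promoter.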